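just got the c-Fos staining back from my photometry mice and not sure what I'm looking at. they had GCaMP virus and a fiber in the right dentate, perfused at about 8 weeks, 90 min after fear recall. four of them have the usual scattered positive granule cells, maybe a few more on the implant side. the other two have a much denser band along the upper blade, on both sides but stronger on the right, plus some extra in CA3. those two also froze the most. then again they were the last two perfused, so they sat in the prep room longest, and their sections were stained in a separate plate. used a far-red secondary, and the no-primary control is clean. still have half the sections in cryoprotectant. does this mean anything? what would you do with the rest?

The four look normal, but I'd suspect seizure activity in the other two, possibly from the GCaMP itself. Strong viral expression of GCaMP6s or jGCaMP8s in granule cells can cause seizures, often at six to eight weeks and perhaps earlier with a fiber, so check your variant and titer. Dense granule cell labeling on both sides, strongest by the virus and fiber and extending into CA3, fits that, and behavioral arrest can be scored as freezing. It's far from proven, because normal activity also favors the upper blade, and a full seizure usually fills both blades.

The separate plate is the main alternative, since stronger staining reveals weakly positive cells. Waiting in the prep room could add some c-Fos but is unlikely to produce a dense band. I wouldn't read this as stronger recall, which should still be sparse.

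1. Check the photometry and video first, if you recorded that day. Look in the raw traces for huge transients or plateaus followed by suppression, absent or much smaller in the isosbestic channel, and see whether they coincide with freezing. Check earlier sessions from all six too, since c-Fos only reflects the last few hours.

2. Restain three or four matched sections from all six mice in one plate with one antibody mix. Image with identical settings and count blind, by blade and side. If the difference disappears, it was the staining.

3. Include regions outside the hippocampus. A uniform increase suggests staining or perfusion differences, while extra labeling in the hypothalamic paraventricular nucleus supports stress. Check the actual times from recall to perfusion as well.

4. If the band persists, stain all six for NPY and ΔFosB. NPY in mossy fibers and widespread granule cell ΔFosB would support repeated seizures, although negative results won't exclude a single recent one.

5. Use a few sections for GFAP or Iba1, looking also for fiber damage and very bright, GCaMP-filled nuclei. Keep the rest in reserve.

For now, report those two separately rather than pooling or dropping them. If seizures are supported, exclude them from the memory analysis with the reason stated and tell your vet. Next time, use GCaMP6f, which appears much safer, at the lowest usable dose, and pilot it for the full eight weeks with the fiber and weekly EEG. Randomizing perfusion order and holding mice outside the prep room will also help.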